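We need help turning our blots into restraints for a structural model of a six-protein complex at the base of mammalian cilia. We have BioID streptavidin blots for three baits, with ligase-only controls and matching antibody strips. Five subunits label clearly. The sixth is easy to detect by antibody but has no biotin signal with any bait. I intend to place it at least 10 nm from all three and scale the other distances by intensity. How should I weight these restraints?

Use the sixth subunit as a bait before you assign it any position. None of your ligases has shown that it can accept biotin. A poor acceptor could sit in the center of the complex and give these same blanks, and your restraint would force it outward.

Verify the new fusion's localization, repeat your controls and aligned strips, and let the outcome set the model:

- If it labels the original baits strongly but barely labels itself or its native copy, it is probably a poor substrate. Add those proximities and give the earlier blanks zero weight.
- If it labels both them and itself well, add the proximities and examine tag position or abundance to explain the blanks.
- If a pair is negative both ways, leave that pair unrestrained.
- If it labels nothing, check expression, ligase activity and biotin delivery.

Treat strong, specific labeling in either direction as a loose restraint of roughly 10 nm from the ligase, allowing for the tag and linker. Drop the intensity scaling, because brightness combines proximity with local amount and ease of biotinylation.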